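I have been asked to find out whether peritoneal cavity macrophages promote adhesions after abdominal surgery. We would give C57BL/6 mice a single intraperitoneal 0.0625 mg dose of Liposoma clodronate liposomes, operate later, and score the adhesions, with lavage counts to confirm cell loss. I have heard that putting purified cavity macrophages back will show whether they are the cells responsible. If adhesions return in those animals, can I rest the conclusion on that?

An adhesion score after clodronate reflects everything the injection did to the animal, while a lavage count samples one compartment. Our dose clears the cavity's resident macrophages and takes out most Kupffer cells within a day. About two weeks on, a smaller share of omental macrophages carries TIM4. Without a further test, I could assign the cavity a role that belongs to the liver or omentum.

Returning the cells is a sensible place to start, but I cannot count on it to tell those sites apart. Resident donor cells hardly enter the omentum of an untreated, uninflamed mouse, yet after depletion they get there within eight days. Restored adhesions might therefore be the work of donors in the omentum.

First I will inject four mice with 0.0625 mg in 250 µl PBS and four with PBS alone. At 24 hours I will count total and TIM4-positive macrophages in lavage, liver and omentum.

The main experiment needs undepleted, depleted and reconstituted groups. Eight days after the liposomes, the reconstituted group will receive 100,000–200,000 purified congenic cavity macrophages intraperitoneally, a transfer that engrafts. The others will receive vehicle, and all will have surgery on the same schedule.

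When I score adhesions, I will use the congenic marker to locate donors in all three tissues. I will also repeat the TIM4 stain, with a Kupffer gate that admits negative cells, since those are what the liver refills with. If follow-up approaches eight weeks after surgical inflammation, monocyte-derived omental cells can have gained TIM4, and questions of origin will require fate mapping.

I will include the transfer group and take rescue as evidence that cavity-derived cells can promote adhesions. If donors are in the omentum too, I will name both places as possible sites of action.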